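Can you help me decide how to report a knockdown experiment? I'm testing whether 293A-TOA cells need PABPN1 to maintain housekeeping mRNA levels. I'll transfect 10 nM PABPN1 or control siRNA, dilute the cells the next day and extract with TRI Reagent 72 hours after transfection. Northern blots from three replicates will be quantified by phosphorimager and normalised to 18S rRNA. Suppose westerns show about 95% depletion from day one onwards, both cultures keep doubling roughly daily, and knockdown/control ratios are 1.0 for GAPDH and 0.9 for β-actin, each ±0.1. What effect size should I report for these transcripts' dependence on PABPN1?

Your ratios assume that 18S means the same thing in both cultures. If knockdown lowered rRNA and mRNA together, normalisation would hide the loss. However, 18S is made by polymerase I and doesn't rely on PABPN1-dependent polyadenylation, and unchanged doubling argues against a substantial fall in ribosome content. That comparison should hold.

I also considered whether these long-lived messages could be left over from before depletion. You have about two doublings between day one and harvest, so even perfectly stable old RNA would make up only roughly a quarter of the normal pool. A complete block in production would give ratios around 0.25 or lower, and halved production would give roughly 0.6. You would have seen either.

The remaining 5% of PABPN1 could be enough for these transcripts, which limits any claim about complete loss but leaves your measurement intact.

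Report knockdown/control ratios of 1.0 ± 0.1 for GAPDH and 0.9 ± 0.1 for β-actin, stating what the error represents. These are changes of 0% and −10%, each ±10 percentage points. I'd describe them as no detectable dependence of steady-state levels on PABPN1 at about 95% depletion over this period, with small reductions not excluded.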